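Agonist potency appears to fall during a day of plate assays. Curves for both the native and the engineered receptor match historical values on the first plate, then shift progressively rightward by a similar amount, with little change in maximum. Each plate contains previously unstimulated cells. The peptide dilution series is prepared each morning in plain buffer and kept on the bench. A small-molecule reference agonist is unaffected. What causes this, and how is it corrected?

The peptide is most likely being lost from the dilution series, mainly by adsorption to the tubes. Dilute peptide in protein-free buffer sticks to plastic and glass, so the true concentrations fall and the curves move right, while the top doses still saturate. The equal shift at both receptors and the stable small-molecule reference argue against a problem with the cells or detection. Degradation or oxidation at room temperature is the next candidate, followed by aggregation.

Add 0.1% protease-free BSA to the dilution buffer and use low-binding polypropylene tubes and tips. For a lipidated peptide, use 0.1% casein instead, because albumin binding changes apparent potency. Store concentrated stock in single-use frozen aliquots, keep the day's aliquot on ice, and prepare a new series within about 30 minutes of each plate.

To confirm the cause, run one afternoon plate with a freshly made series alongside three prepared that morning: plain buffer on the bench, plain buffer on ice, and buffer with carrier on the bench. Recovery with the fresh series confirms that the dilutions are at fault. Protection by carrier points to adsorption, whereas protection by cold points to instability. If neither helps, make dilutions immediately before use in fresh buffer and check the peptide's solubility at that pH. If even the fresh series is shifted, the thawed stock is deteriorating, so use a new aliquot per plate.

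Carrier may make the peptide look more potent than your historical values, since some loss occurs during dilution itself, so re-establish the reference EC50 and include a peptide control curve on every plate. Repeat the affected later plates rather than applying a correction factor, because fractional loss is usually greatest at the lowest concentrations.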